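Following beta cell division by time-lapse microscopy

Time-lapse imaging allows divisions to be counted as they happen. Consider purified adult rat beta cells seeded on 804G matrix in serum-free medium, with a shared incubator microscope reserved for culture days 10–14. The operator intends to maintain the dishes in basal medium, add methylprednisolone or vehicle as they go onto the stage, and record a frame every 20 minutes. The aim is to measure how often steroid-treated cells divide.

Treatment should begin well before filming. These cells can lose their proliferative response to glucocorticoids by day 6 while remaining viable, so an uneventful recording after a day 10 start would not show that the steroid is inactive.

Add 0.1–1 µM methylprednisolone or vehicle on day 1, or by day 3 at the latest, and replace medium and compound every three days through day 14. The reservation can stand. Continuous exposure keeps recruiting cells for about two weeks, so divisions should still be occurring when the camera starts.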